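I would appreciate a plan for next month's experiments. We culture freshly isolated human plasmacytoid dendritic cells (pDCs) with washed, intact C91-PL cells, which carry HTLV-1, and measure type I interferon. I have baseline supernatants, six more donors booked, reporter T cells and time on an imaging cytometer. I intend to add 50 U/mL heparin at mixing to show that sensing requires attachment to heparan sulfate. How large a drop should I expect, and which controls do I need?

Plan for a rise in both interferon and contacts, possibly with no change in transmission. Your expected drop comes from free virions. Intact cells hold virus in a surface biofilm that probably protects it from competition, and heparin may fasten this matrix to pDCs. A failure to inhibit therefore would not rule out a role for heparan sulfate.

1. Verify that sensing needs contact by comparing direct co-culture with infected-cell supernatant and a 0.4 µm transwell. Give pDCs a soluble TLR7 agonist, with and without heparin, to check their responsiveness.
2. Combine about 20,000 pDCs with 20,000 infected cells. Include untreated wells and doses around 50 U/mL, and read interferon at 20–24 hours. Make every comparison within one donor and one line.
3. Set up matching low-adherence plates with fluorescently labeled infected cells. After 4–5 hours, collect gently, fix, and stain for CD123. Record about 8,000 events and inspect the images for genuine pairs.
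4. Divide conjugates by the sum of conjugates, single pDCs and single infected cells. Hold the input ratio fixed.
5. Repeat the stimulation with isolated biofilm, adding heparin only after isolation, because its presence during extraction may loosen the matrix. Enhancement here would point to something beyond cell pairing.
6. Use your reporter T cells to assess transmission independently.
7. Run the envelope's receptor-binding domain alongside heparin. This is the control that should lower binding, interferon and transmission.

If pairs and interferon both increase while the agonist response is unaffected, report support for an adhesion effect. The basis for this prediction is small, and bridging has not been shown directly. Take the magnitude from your own dose curves, and do not extend the conclusion to free virions, disrupted matrix or other viruses.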